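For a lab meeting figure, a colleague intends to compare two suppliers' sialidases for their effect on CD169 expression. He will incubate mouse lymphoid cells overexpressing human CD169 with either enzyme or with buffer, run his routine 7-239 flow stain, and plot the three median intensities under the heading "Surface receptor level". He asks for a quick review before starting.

Use clone 7D2 for that figure. Sialic acids on these cells restrict 7-239 binding, probably by occupying the site where CD169 binds its ligands. Removing them boosts the stain, so the more effective enzyme would appear to induce receptor even if it added none. The 7D2 signal rises only marginally with desialylation.

Stain all three conditions with 7D2, keep any 7-239 staining in separate tubes, and express each signal relative to its buffer control. Plot the 7D2 values and change the heading to "Approximate surface receptor level".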